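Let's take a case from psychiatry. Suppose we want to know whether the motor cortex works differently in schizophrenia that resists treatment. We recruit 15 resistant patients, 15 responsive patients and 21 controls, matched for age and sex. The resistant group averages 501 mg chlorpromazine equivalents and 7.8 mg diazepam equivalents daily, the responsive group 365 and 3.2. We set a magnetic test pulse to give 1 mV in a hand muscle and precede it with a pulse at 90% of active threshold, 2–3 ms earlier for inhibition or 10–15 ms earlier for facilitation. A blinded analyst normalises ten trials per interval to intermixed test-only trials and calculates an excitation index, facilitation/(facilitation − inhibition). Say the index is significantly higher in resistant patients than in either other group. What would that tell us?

The first step is to establish what raises the index. With responses expressed as fractions of the test-only response, facilitation of 1.3 and inhibition of 0.5 give 1.3/0.8, or about 1.6. Weakening inhibition to 0.7 raises this to about 2.2, whereas strengthening facilitation to 1.6 lowers it to about 1.5. A higher index therefore means that the inhibited response lies proportionally closer to the facilitated one, and need not mean more facilitation. The denominator can also approach zero, so the individual values should show that the difference extends beyond one or two extreme patients.

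Unequal medication could also separate the groups, but it would have to push in the observed direction. Benzodiazepines enhance GABA-A transmission and typically deepen short-interval inhibition, which lowers the index. They can also reduce facilitation, which partly offsets this, but the index would rise only if the facilitated response fell proportionally more than the inhibited one. The extra 4.6 mg of diazepam equivalents is thus more likely to mask a difference, or do little, than to create it.

Dopamine blockade can weaken inhibition, so antipsychotics could act in the right direction. However, their effects on these measures are modest and inconsistent, and both patient groups are already substantially treated. A further 136 mg of chlorpromazine equivalents would need a steep dose response to produce a difference detectable with 15 patients per group, against any opposing benzodiazepine effect. That is unlikely.

The result would be reasonable evidence that motor cortical circuits behave differently in resistant patients, most plausibly through weaker GABA-A-mediated inhibition, and the dose imbalance is an unlikely explanation. Reporting inhibition and facilitation separately would confirm which component moved. The finding would be an association with resistance, leaving open whether the difference preceded it or developed during the illness.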